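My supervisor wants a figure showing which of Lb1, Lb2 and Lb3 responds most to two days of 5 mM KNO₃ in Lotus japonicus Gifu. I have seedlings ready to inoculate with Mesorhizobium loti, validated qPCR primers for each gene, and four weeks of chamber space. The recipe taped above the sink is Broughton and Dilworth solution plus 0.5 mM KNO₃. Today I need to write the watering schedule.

I must leave the KNO₃ out of that recipe. It permits nodulation, yet within two days it can take away around two thirds of Lb1 transcript and a third of Lb3. Controls fed that way could hide the most repression in the very gene I am trying to identify.

Everything therefore gets nitrogen-free solution from inoculation. For the closing two days, controls stay at zero while other groups get 5 mM KNO₃, matching KCl, or 0.5 mM KNO₃ as its own treatment. I will plot each gene against zero nitrate, which also checks those rough expectations.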